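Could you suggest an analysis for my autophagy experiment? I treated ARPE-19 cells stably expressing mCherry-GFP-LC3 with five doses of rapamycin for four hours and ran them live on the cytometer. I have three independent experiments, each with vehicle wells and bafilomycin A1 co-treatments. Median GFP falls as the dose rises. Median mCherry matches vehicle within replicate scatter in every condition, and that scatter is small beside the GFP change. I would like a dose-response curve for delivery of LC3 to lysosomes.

The usual readout is GFP divided by mCherry, and its weakness is that lysosomes degrade mCherry after quenching GFP. When both signals fall together, division cancels real flux, and each channel needs its own score, corrected against cells expressing mCherry-GFP without LC3. Your mCherry holds steady at every dose, however, so there is no shared loss to cancel. Use the ratio, which also reduces noise from differences in expression.

1. Gate live, single, reporter-positive cells identically across samples.
2. Calculate GFP/mCherry for each cell and take the median for each well.
3. Divide that value by the vehicle value from the same plate.
4. Plot the normalised ratio against dose, treating the three experiments as your replicates. Lower values indicate more delivery to acidic compartments.
5. Check that bafilomycin largely prevents the decline, and confirm an active dose by LC3 immunoblotting with and without bafilomycin.

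Reports of early mCherry loss are mixed across laboratories, so inspect the red channel again if you lengthen the treatment or change cell lines.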